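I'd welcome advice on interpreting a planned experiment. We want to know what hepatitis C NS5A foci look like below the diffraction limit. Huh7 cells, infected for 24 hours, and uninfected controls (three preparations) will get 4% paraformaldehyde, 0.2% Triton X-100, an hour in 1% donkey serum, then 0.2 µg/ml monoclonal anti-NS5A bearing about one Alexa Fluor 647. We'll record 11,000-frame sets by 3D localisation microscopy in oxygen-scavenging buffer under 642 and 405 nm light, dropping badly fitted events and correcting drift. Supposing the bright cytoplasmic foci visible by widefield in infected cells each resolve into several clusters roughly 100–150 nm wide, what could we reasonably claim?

If I follow an NS5A molecule, it spends its last living minutes anchored to ER-derived membrane or near a lipid droplet. Paraformaldehyde crosslinks it to its neighbours over several minutes, and Triton then strips away much of the lipid. Could that break one focus into several? Local rearrangement is plausible, especially around droplets, but a protein-rich, already crosslinked structure would have to pull apart over roughly a hundred nanometres. I'd expect its layout at this scale mostly to survive the washes and incubations.

Next an antibody binds, and under the lasers its dye blinks repeatedly. A stray antibody does the same, so I wonder whether it could pass for an assembly. Its localisations would form a spot roughly 20–40 nm wide laterally and 50–80 nm axially. To reach 100–150 nm laterally, precision or residual drift would have to be several times worse than usual, which is unlikely after filtering and correction. Stray antibody and autofluorescence would also appear in the uninfected cells, and wouldn't explain clusters concentrated in bright, infection-specific foci.

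My molecule might also go unseen, because it never binds antibody or never blinks during the recording. Sparse sampling can make a continuous object look patchy. But a focus that is bright with about one dye per antibody holds many antibodies, and 11,000 frames with 405 nm reactivation should sample enough to outline features this large.

So, provided the uninfected cells lack comparable structures, I'd claim that at 24 hours the NS5A foci in these fixed cells comprise several distinct NS5A-rich clusters roughly 100–150 nm across. I'd report lateral widths alongside localisation precision, noting that the antibody adds a little size. The dimensions are compatible with HCV double-membrane vesicles, although identifying them as vesicles or active replication sites would need correlative electron microscopy or viral RNA labelling, and localisation counts wouldn't give NS5A copy numbers.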